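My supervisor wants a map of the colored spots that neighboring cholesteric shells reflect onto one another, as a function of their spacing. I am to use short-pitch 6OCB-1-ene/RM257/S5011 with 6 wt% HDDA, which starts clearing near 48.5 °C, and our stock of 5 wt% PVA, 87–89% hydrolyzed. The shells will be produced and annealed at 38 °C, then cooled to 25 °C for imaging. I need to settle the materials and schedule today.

Seeing a cooling step next to that PVA grade makes me think about rupture. Shells of this mixture in 5 wt% of 87–89% hydrolyzed PVA burst within seconds when they cool from the isotropic phase back into the cholesteric. That thermal history is what calls for a grade of at least 98%.

My warmest step, though, is 38 °C, about ten degrees short of clearing. The shells are cholesteric when they form, while they anneal and all the way down to 25 °C. They never have to return from the isotropic phase, and the partially hydrolyzed grade works for shells made and kept cholesteric. A different polymer would solve no problem here.

So the ordinary routine applies. I will use the stock solution for both aqueous phases, produce the shells this evening, and give them about 12 hours at 38 °C. Tomorrow I will cool them, photograph neighboring pairs in reflection, and plot spot position and brightness against center-to-center distance. I am going ahead with the 87–89% PVA we already have.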